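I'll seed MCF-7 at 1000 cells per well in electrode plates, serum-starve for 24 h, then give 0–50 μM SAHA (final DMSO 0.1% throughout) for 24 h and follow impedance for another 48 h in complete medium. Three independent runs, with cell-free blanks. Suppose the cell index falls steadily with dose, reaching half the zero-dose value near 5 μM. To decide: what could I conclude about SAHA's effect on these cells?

I could conclude that a 24 h exposure to SAHA reduces the subsequent cell index of MCF-7 cultures in a dose-dependent way, with a half-maximal value near 5 μM under this schedule. The natural reading is that SAHA inhibits growth, kills some cells, or both.

Could the DMSO be responsible? It would have to vary with dose, or be harmful enough to compromise all the cultures. Here every well, including the zero-dose control, receives 0.1%, a level that MCF-7 cells generally tolerate well. Any small solvent effect is already in the reference value and cannot create a steady decline with increasing SAHA, so the trend belongs to the drug.

The cell-free blanks account for the background from the medium and electrodes, and the three independent runs show how reproducible the curve is. Micromolar potency is also reasonable for a one-day pulse of this histone deacetylase inhibitor, which can cause cell-cycle arrest and cell death. Because the recording is made in complete medium after treatment, the result shows that the effect of the exposure is still evident after the drug is removed.

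Cell index reflects cell number, spreading and attachment together, so half the signal need not mean that half the cells died. I would fit each run separately and report an impedance IC50 of about 5 μM with its spread, stating the readout time, the serum starvation and the 24 h exposure.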